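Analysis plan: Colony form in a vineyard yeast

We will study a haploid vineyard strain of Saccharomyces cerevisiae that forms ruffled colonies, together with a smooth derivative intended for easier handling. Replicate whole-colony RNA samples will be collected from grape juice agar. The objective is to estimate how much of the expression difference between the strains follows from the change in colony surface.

Rationale. In F45 grown on YPD, cis3Δ and flo11Δ are both smooth, but flo11Δ disturbs expression much more. Used alone, it overstates the effect of visible smoothness. We will check for the same problem in our strain and medium.

Choice of control. Two independent isolates of each deletion will be grown beside the parent and derivative. Replicated RT-qPCR will cover FLO11, TEC1, MGA1, FLO10 and our genes of interest. We will seek another control if cis3Δ remains ruffled or loses most FLO11 expression. A loss of about a quarter is normal in F45. If both deletions are smooth but differ in expression, we will first try the one nearer the parent. If they agree, either will serve for the assayed genes. This check tells us whether the choice matters, without explaining why.

Estimation. We will sequence both deletions and compare fold-change sizes, against the same-batch parent, among the derivative's strongest responders. Changes similar in every smooth strain will be candidates. Provided cis3Δ passes and lies nearer the parent, we will base the estimate on it.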